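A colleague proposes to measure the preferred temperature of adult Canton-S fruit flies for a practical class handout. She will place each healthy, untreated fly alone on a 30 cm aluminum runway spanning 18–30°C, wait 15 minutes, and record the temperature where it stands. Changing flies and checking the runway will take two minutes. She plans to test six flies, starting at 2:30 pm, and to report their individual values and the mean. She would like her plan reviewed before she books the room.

Adult Canton-S flies choose warmer temperatures as the day goes on, so the length of a testing session can affect its result. This becomes a problem when dozens of flies each get a long trial and the queue stretches from morning to evening. The late flies then read warmer than the early ones, and any comparison that follows the running order is distorted. The remedy for such a queue is to read each fly at three minutes, which, for Canton-S tested singly on a 30 cm gradient, gives about the same average as waiting 10–20 minutes.

Her queue, however, holds only six flies. At 17 minutes each, including handling, they need 102 minutes, and she will finish at 4:12 pm. The whole session fits inside a two-hour window, which is what shorter trials would have been used to achieve. Her 15-minute wait is sound, and she can proceed as follows.

1. Coat the runway's walls and ceiling with Fluon so that the flies stay on the floor.
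2. Keep the lighting steady, the room near 25°C and the humidity at 50–65%.
3. Establish the 18–30°C gradient and give it 10 minutes to equilibrate before the 2:30 pm start. If she measures with an infrared thermometer, she should compare it with a contact probe as part of the usual setup.
4. Introduce one fly, wait 15 minutes, record the temperature at its position, and retrieve it.
5. Recheck the gradient and repeat with the remaining five flies.
6. List the six values and their mean on the handout, together with the trial length and the time of day.

She has no need for a pilot or a change of timing. She should book the room and run the 15-minute trials as proposed.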